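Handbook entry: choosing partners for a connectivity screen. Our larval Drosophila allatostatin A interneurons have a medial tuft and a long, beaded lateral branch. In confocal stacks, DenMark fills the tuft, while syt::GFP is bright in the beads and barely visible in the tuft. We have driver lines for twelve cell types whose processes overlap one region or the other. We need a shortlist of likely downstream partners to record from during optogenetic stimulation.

Keep the cells that touch the tuft on the shortlist for now. In peptidergic neurons, syt::GFP can mainly follow dense-core vesicles and miss synapses that release a classical transmitter from small clear vesicles. Bright beads may show only that it detects the peptide pool.

1. Trace single-cell clones with a membrane marker, because overlapping neighbors can imitate one mixed branch.
2. Compare nsyb::GFP, peptide immunostaining, syt::GFP and DenMark in each region. This step matters most, because nsyb::GFP can reveal vesicles where peptide and syt::GFP are scarce. Dscam17.1::GFP can replace DenMark, but GFP::shal2 can miss fine arbors.
3. Score input, synaptic output and peptide release separately, since they can coexist. DenMark with nsyb::GFP but no peptide suggests input and synaptic output. All markers together suggest peptide release as well. Peptide-rich beads without DenMark suggest peptide output, often non-synaptic. DenMark alone suggests input only if both vesicle reporters were tested. Faint, continuous label in primary neurites is probably transport.
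4. Check disputed regions by serial-section immunogold electron microscopy. Require clustered clear vesicles or a dense bar opposite a postsynaptic thickening, because T-bars can be rare. Sample between beads too, and expect peptide labeling to miss many peptide-poor profiles.
5. If the antibody fails on sections, express a peptide with a proven antibody and confirm that its native projections are distinguishable. To capture exocytosis, incubate in 0.4% tannic acid for 30 minutes before fixation.
6. Give tuft partners lower priority only if these checks support input alone. An early cut could remove real targets before anyone records from them.

The reporters' preferences are inferred from staining in one cell class, and some peptidergic neurons are well polarized, so let the comparison in our own cells decide.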